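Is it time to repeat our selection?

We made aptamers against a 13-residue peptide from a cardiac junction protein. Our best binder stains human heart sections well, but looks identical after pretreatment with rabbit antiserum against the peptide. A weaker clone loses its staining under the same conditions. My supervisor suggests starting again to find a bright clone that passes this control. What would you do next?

I would test the bright clone first. Being polyclonal does not guarantee that a serum covers even a short peptide, and your clone may use a stretch it leaves bare. This has been little studied, so check rather than assume.

Build a sandwich on washed protein A beads carrying your serum's antibodies. Incubate one portion with 3 µM peptide and another without, then incubate both with 1 µM aptamer. Allow an hour and three washes for each incubation. Elute using 0.15 M NaOH, neutralise using equimolar HCl, and count copies in replicates by calibrated qPCR. Divide recovery with peptide by recovery without. Run the weaker clone in parallel. If only the bright one is enriched, it probably has its own epitope.

That does not yet identify what it stains. Premix it at 250 nM with a 50-fold molar excess of recombinant target and stain with both present. Look for signal loss that an unrelated aptamer does not share, then confirm with an antibody blot of its pull-down from heart homogenate.

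Agreement justifies keeping the clone, although additional targets remain possible. Consider reselecting if it fails while the controls work.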